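How many proteins fit in one band? I have been reading about brain western blots, where full-length and secreted amyloid precursor protein migrate almost together. An antibody against a domain they share lights up both, so calling the band "secreted" exaggerates secretion. Evidently a shared label and a shared size can pass two things off as one.

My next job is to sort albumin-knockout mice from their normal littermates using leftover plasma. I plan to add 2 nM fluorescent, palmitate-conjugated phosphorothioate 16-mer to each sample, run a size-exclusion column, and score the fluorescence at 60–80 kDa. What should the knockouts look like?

My score rests on size and on a probe that may have several partners. Any partner of the right size will count as the target. The oligonucleotide is my antibody, albumin is the secreted form, and other binders are the full-length protein. I could therefore score knockouts as normal.

The analogy only raises that possibility, but limited evidence supports it: the conjugate stays at 60–80 kDa in knockout plasma, with little on lipoproteins. Histidine-rich glycoprotein may be responsible, since it is near albumin's size and binds even without palmitate. Most other plasma proteins also roughly double in knockouts.

I should have ranked all carriers by concentration over Kd. A protein at 1 µM with low-nanomolar affinity scores a few hundred, against about 30 for HDL. I will expect a peak in both groups, and sort the mice with an albumin-specific immunoassay.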